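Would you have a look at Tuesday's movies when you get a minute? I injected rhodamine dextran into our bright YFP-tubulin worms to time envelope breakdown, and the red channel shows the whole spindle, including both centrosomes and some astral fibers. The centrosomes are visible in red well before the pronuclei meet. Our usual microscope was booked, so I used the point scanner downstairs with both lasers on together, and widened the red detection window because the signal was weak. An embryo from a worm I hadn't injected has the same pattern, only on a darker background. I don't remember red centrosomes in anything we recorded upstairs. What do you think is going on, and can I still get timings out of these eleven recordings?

From your description, this is almost certainly YFP bleeding into the widened red window while both lasers were on. The uninjected embryo shows that the pattern doesn't come from dextran.

The eleven recordings are probably usable:

- In the uninjected embryo, measure the background-subtracted red to YFP ratio at the centrosomes. Subtract that fraction of YFP from each red frame, provided settings match and nothing is saturated.
- Check that the centrosomes vanish, then time dextran entry into the pronuclei. Tubulin also enters at breakdown, so uncorrected traces mix both signals.
- If correction is too noisy, time YFP-tubulin entry instead, using that criterion for every embryo you compare.

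Next time, scan sequentially by line, start the red window around 580 nm, and inject more dextran if the signal is weak.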